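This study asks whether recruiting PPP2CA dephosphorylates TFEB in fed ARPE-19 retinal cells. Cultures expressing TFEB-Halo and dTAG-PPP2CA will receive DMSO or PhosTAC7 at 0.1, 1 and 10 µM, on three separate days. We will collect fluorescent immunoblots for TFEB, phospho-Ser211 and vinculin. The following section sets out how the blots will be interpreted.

Because chloroalkane bridges can make TFEB-Halo fade without shifting, protein loss will be its own endpoint, calculated as whole-smear TFEB divided by vinculin. Dephosphorylation will mean faster migration or reduced phospho-Ser211 per total TFEB, seen with compound and active PPP2CA but absent from expression-matched H118Q and dTAG-only controls. Fading shared by all three will be reported as depletion. Should only fading occur, we will substitute bromoTAG for Halo and repeat these comparisons using 100 nM BDPIC for two hours. This non-covalent bridge supports rapid TFEB dephosphorylation by the same enzyme.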